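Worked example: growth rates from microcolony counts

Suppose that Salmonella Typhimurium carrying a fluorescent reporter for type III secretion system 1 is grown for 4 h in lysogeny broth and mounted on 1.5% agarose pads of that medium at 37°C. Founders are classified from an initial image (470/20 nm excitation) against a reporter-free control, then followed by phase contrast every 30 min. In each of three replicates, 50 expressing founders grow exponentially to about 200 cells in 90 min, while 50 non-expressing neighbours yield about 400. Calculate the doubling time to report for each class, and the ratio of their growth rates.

Taking the counts as totals for each class, 50 to 200 cells is two doublings and 50 to 400 is three. Before converting those to rates, it is worth checking whether anything on the pad could distort them.

Blue excitation can damage bacteria, and reporter-containing cells might absorb slightly more of it. Here, though, both classes receive one fluorescence exposure, followed by only three or four gentle phase-contrast images. To create the difference, that single exposure would have to cost the expressing cells an entire doubling while their neighbours kept dividing every half hour. That is implausible at ordinary imaging settings.

Nutrients and space should also last. A few hundred cells at roughly a picogram each amount to less than a nanogram of biomass, whereas even a microlitre of broth holds roughly ten micrograms of organic nutrients. Colonies averaging four to eight cells remain countable monolayers, with negligible internal gradients, and neighbouring founders share the same oxygen supply and temperature.

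Finally, descendants can switch expression state. This would tend to bring the two rates together, but the expressing state and its burden generally persist over generations, and you follow only two or three. Any blurring should be modest, and labelling the results by founder class describes exactly what was measured.

Report a doubling time of 90/2 = 45 minutes for expressing founders and 90/3 = 30 minutes for non-expressing founders. The specific growth rates, calculated as ln 2 divided by doubling time, are about 0.92 and 1.39 per hour, respectively. The ratio of expressing to non-expressing growth rates is therefore 2/3, or about 0.67, meaning that lineages from expressing founders grow about one third more slowly.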